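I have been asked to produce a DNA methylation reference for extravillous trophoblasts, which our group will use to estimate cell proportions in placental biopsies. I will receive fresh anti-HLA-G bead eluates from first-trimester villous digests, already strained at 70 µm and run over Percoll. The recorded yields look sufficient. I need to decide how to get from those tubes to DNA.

Every nucleus will contribute to my reference. Weakly HLA-G-positive syncytiotrophoblast fragments can survive this entire purification, each bringing roughly 5–15 nuclei, so extracting everything would blend two cell types. I will check a Hoechst-stained drop under the microscope and measure the multinucleated bodies against the small mononucleated cells. Then I will spread out the eluate, remove the large bodies by micropipette and recount before lysis. Little is known about how much carryover varies, so I will tally nuclei in both populations for every tube.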